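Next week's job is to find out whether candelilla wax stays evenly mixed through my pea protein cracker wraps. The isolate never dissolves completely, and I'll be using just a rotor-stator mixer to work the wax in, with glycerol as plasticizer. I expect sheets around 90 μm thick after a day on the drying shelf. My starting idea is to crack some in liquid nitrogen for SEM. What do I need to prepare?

I need more than cracked edges. Films like mine look compact and unlayered by fracture SEM, yet show three layers when made with stained wax and viewed by differential interference contrast (DIC). Some of the wax probably ends up toward the air side.

That changes casting day, because Sudan Red III has to go into the wax before I emulsify. I also need a batch without wax. I'll mark the tops before peeling, section both batches identically and use DIC at 200×. I don't know which part of that procedure accounts for the different picture, so I'll keep all of it.

Next comes bright field, on sections of even thickness. Is either edge redder than the middle? A band with no extra red would point to settled protein or an edge effect, especially if my control has it too.

I'll also use the SEM session to survey several spots on each face against the control, at 1000× on top and 2500× underneath. Even red with no coating goes in my notebook as dispersed, and a redder band goes in as probable enrichment on that side.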